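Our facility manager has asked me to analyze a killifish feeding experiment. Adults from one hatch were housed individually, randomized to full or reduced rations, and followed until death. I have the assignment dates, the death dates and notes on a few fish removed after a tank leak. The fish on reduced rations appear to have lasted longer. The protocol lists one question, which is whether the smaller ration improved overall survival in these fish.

I will fit `coxph(Surv(t, event) ~ ration, data = d)`, timing from randomization and censoring the removed fish, and report the hazard ratio with its interval. Kaplan–Meier curves and the routine proportional hazards check go alongside it.

I would need independent hatches if I were attributing the gain to slower aging or lower baseline mortality, since those fitted components can offset each other and shift sharply between cohorts. This protocol asks only about overall survival. I am dividing nothing into components, so the standard analysis answers it.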